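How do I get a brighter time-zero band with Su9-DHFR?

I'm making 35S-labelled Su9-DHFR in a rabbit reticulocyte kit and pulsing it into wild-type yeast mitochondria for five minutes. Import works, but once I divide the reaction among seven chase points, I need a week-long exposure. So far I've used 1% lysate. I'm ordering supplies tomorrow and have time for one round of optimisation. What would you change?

Change the amounts, and keep feeding the mitochondria straight from the translation tube. Your 1% is an analytical dose. Try a rising series of lysate volumes, vary the mitochondria too, and settle where the imported band stops growing.

I would skip the popular trick of pelleting the precursor with ammonium sulfate and taking it up in 8 M urea. It sounds ideal for a folded passenger, yet Su9 is a strong presequence and can import worse afterwards. The likely explanation is that it loses helpful factors picked up in the lysate, though that isn't settled for Su9.

Have the mitochondria waiting, after ten minutes at 30°C with 2 mM each of ATP and NADH. Neat lysate goes in last, followed by immediate mixing. Stop with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Only a few fusions support this advice, so spare one portion for a urea comparison. Pick whichever gives more proteinase K-protected mature protein per starting volume of translation. Run de-energised controls, because folded DHFR can resist digestion outside.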